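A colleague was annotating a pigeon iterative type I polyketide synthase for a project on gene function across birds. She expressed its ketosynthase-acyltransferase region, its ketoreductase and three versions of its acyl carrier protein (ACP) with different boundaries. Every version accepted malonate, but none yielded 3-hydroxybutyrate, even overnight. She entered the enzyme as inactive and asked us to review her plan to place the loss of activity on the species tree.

The entry should read "undetermined" until the ketosynthase (KS) has been offered another kind of carrier. All three ACPs were removed from the chain that normally holds them near the KS, so they may share one defect. Their loading says nothing about productive KS contact.

She should repeat the assay with 100 µM *E. coli* holo-ACP and 5 µM of each enzyme, alongside the same amount of pigeon holo-ACP. Ideally, this pair would have been in her first experiment. The bacterial protein normally serves separate enzymes, which may explain why it can succeed when trimming a native carrier does not. That explanation is unproven, and the rescue rests on a single avian enzyme.

She should also confirm by mass spectrometry that both carriers are loaded and the KS is primed. If 3-hydroxybutyrate appears, and vanishes with a KS cysteine-to-alanine mutant, there is no loss of condensation to map, although the native product remains unknown. If neither carrier works, she should check ketoreductase activity on each acetoacetyl-ACP and test the intact synthase, since cutting out the KS could itself have impaired it.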